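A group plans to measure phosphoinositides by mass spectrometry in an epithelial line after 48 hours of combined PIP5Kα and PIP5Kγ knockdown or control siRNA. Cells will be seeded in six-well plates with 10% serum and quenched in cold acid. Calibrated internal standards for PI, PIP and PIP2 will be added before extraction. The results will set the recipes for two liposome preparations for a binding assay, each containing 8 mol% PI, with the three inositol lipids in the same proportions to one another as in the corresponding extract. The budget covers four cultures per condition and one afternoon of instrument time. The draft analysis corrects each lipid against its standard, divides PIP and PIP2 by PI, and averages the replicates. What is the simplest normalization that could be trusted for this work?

The tempting objection is that PI might not be a stable denominator. Two days of knockdown could change growth, cell size or PI itself, so a lower PIP2/PI ratio would not necessarily mean less PIP2 per cell or per unit of membrane. That might send us toward protein, cell counts or total phospholipid.

But what do we need the numbers for? Both liposome preparations will contain 8 mol% PI, with the other two lipids in their measured proportions. Our PIP content is therefore 8 mol% × PIP/PI, and our PIP2 content is 8 mol% × PIP2/PI. If we divided all three lipids by protein or phosphate first, that factor would cancel. Even if knockdown changes PI, the ratios remain exactly what the recipe calls for.

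Could the ratios themselves be distorted between conditions? Knockdown wells might contain fewer cells, but the amount of material cancels within each extract. PIP2 is recovered and ionized differently from PI, and those losses could vary with the sample, which would matter if we relied on one standard or an external calibration. Here each class has its own calibrated standard, added before extraction and exposed to the same matrix. Cold acid limits turnover during harvest, and both conditions receive the same serum.

We might also wonder about acyl chains and positional isomers. A shift in chain composition could alter the response relative to a standard, but it would have to be large and differ among these metabolically linked classes to move the ratios much. The measurement pools isomers, but our recipe is specified by class, and no alternative denominator would separate them anyway.

Finally, taking ratios within each culture before averaging gives each of our four replicates equal weight and lets us see their scatter. Nothing there calls for more instrument time.

We should keep the draft as written: correct each lipid against its standard, divide PIP and PIP2 by PI within each culture, and average by condition. We can expect, with high confidence, that this will give the proportions the two recipes require.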